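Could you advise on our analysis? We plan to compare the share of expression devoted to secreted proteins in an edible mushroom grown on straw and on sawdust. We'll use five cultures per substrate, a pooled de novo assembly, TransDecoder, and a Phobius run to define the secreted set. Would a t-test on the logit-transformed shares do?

Any test inherits your definition of the set, and membership here hangs on an estimated starting point. When a classifier relies on distance from that point, a bad estimate excludes the same item from every replicate.

TransDecoder can start upstream of the true codon, making a signal peptide look like a transmembrane helix to Phobius. This occurs in invertebrate assemblies, and I'd suspect it in yours. Omitting one abundant, straw-induced enzyme could hide a substrate effect.

Your test is reasonable once you've checked the set. Take proteins, including 5′-partials, with no signal peptide and an early helix, trying 70 residues as an untested cutoff. Shorten each to the methionine closest upstream of the helix, and repeat Phobius. Add those that gain a signal peptide and begin where their homologs do. Then calculate the shares with and without these additions to see whether the comparison changes.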